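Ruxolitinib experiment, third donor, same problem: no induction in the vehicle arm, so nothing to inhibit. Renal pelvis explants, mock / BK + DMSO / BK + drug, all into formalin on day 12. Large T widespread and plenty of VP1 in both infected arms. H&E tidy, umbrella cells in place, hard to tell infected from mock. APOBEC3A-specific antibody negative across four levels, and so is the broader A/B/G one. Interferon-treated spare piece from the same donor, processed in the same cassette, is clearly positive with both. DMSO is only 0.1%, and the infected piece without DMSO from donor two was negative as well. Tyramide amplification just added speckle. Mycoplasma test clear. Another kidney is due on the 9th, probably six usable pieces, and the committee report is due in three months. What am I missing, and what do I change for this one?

My best bet is that day 12 is too early, so fix at about day 21. Urothelium can be full of large T and VP1 at two weeks with almost no APOBEC3. It appears once infected cells lyse or are extruded, mostly in their virus-negative neighbours, and your undisturbed umbrella layer suggests you haven't reached that stage. Your controls argue against staining or DMSO problems, so drop the tyramide.

1. Before the 9th, stain existing blocks for MX1 or ISG15, alongside the interferon piece. Blank infected tissue suggests there was no interferon response to inhibit. Positive patches suggest sampling, so stain adjacent sections for APOBEC3. Widespread signal would mean the response is present but insufficient to induce APOBEC3.

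2. Run two sets of mock, BK plus DMSO and BK plus drug. Fix one at about day 21 and hold the other until about day 28, since donor, dose or using renal pelvis could shift the window. Treat an offcut with interferon.

3. Let the medium guide those dates. At each change, cytospin shed cells for large T staining and freeze supernatant for viral DNA, LDH and CXCL10. Harvest a set two or three days after shedding climbs in the vehicle arm, and finish early if the mocks deteriorate.

4. Halve each piece at harvest. Section one half at several levels, checking for inclusions, dissolving nuclei and extrusion. Without extrusion, a negative is probably still premature. Stain the other as a whole mount, scanning the entire surface for APOBEC3 and VP1. Score cells around gaps and extruding cells separately, including virus-negative ones, and wash gently to keep those sites intact.

5. Use ruxolitinib at typically 1 µM, present from infection so that it precedes the rise, and renewed at each feed. Judge it with the APOBEC3A-specific antibody, because APOBEC3B can persist under JAK inhibition. Measure viral load too, since the drug may increase it.

If the explants fail first, move to differentiated urothelial cultures on inserts, and bank cells from this kidney's spare ureter now. For the report, interferon with and without ruxolitinib on those cells would show whether the drug blocks APOBEC3A induction, whatever BK does.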